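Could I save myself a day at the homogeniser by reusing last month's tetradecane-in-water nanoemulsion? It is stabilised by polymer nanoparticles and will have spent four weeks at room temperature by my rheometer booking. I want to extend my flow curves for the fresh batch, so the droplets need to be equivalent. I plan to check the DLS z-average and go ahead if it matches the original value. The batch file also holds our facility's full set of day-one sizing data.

A matching z-average is not enough to clear this batch. Dodecane droplets coated with copolymer particles coarsen over a month with hardly any movement in that number, although their polydispersity roughly doubles. Tetradecane is less soluble in water, but could conceivably undergo the same hidden Ostwald ripening, and emulsion rheology depends on the spread of sizes.

Before your booking, run replicate aliquots on an analytical centrifuge. Start with 1.0% v/v droplets in 2 mm cells, and enter 0.76 g/cm³ as the droplet density. That value neglects the particle coating, so treat the sizes as comparative.

Lay the volume-weighted distributions over the day-one centrifuge curves, if your file includes them. Compare means and standard deviations, and inspect the large-diameter end for a tail or an extra peak. Compare the old and new DLS polydispersities too, as a rougher check on width.

Reuse the batch if the distributions coincide within replicate scatter. If they have shifted or widened, or you have no fresh distribution to compare against, make a new emulsion for the rheometer.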